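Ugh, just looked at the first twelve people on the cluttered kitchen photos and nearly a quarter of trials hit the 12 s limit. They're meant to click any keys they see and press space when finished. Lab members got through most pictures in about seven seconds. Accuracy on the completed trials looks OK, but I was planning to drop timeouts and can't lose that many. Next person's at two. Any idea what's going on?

My best bet is that they don't know when to stop. In a cluttered kitchen there could always be another key, so new participants keep checking, while lab members know what to expect. They may also be forgetting the space bar, or simply need longer.

Before two, look at the click times on the timed-out trials. Early clicks followed by a long silence, or timeouts mostly on photos without keys, suggest checking. A few people who hardly ever press space suggest a missed instruction. Correct clicks still arriving at 10 to 12 seconds mean the limit is too tight.

For either of the first two, add a few practice trials and an on-screen reminder: "Press space as soon as you think there are no more keys, even if you found none." Check that your other wording doesn't imply every photo has keys, since that can keep empty-handed people searching to the limit. For late clicks, raise the limit to 20 seconds. If you can't check in time, do both. Record it as a new version, and treat the first twelve as a pilot if search time or stopping is your outcome.

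Don't drop the timeouts, though, because that selectively removes hard pictures and careful searchers. Provided the clicks were saved, score what was found by 12 seconds and treat only the finishing time as censored. You may have lost very little.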